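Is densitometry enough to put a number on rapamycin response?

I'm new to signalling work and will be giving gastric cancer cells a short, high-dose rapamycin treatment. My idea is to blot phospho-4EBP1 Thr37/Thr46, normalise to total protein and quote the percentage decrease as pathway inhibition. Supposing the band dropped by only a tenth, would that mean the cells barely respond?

You couldn't conclude that, because the antibody pools molecules carrying one phosphate at those sites with molecules carrying two. In MKN45 gastric carcinoma cells, high-dose rapamycin cuts the double form to roughly a quarter while the single form rises. How much that rise props up a band depends on the single form's share of the signal, so a small decrease might conceal a strong response.

Probe the same lysates for 4EBP1 pSer65/pThr70, RPS6 pSer235/pSer236 and their totals. Loss of phosphorylation there shows that the drug worked. If everything is flat, check drug activity and dosing before calling the cells resistant.

For numbers at Thr37/Thr46, label cells for six passages with light or heavy lysine and arginine. Mix vehicle-treated light and drug-treated heavy lysates 1:1 by protein, digest with trypsin, and pull out the peptides with the same antibody on beads. MALDI mass spectrometry separates the forms by about 80 Da, and each is captured and ionised just like its isotope partner.

Replace your single percentage with those two heavy/light ratios, and base the response call on the multi-site panel.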